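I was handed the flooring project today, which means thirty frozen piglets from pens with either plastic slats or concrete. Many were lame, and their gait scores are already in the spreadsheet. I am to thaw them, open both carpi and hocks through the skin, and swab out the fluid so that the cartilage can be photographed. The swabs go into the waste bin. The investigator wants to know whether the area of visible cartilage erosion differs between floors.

Do these legs need any special preparation? Thawed piglets and joint swabs make me think of skin bacteria being dragged into the incision. That matters when the swab is cultured, because a quick flame leaves survivors in hair and creases, and they can overgrow a pathogen or pass for one. For that job I would use 70% alcohol, let it dry, flame the skin, and sample a normal-looking joint first as a control.

But my swabs only mop up fluid and are then thrown away. Nothing is being grown. The measurement is an area on a photograph, and a few bacteria carried in on the blade cannot erode cartilage in the minutes before I take the picture. Disinfecting and flaming would leave that number unchanged.

I will do an ordinary dissection, then. I will thaw all the carcasses in the refrigerator, wash off the dirt, and open each joint without nicking its surfaces. After blotting, I will photograph it beside a scale and measure the erosions without knowing the floor type.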